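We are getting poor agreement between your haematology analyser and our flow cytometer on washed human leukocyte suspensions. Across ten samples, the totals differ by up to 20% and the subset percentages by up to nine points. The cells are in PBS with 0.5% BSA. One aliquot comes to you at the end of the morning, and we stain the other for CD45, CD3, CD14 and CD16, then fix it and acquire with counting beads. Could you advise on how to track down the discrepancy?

The likeliest cause is that our analyser is designed for whole blood. Washed cells in PBS/BSA can respond differently to its reagents, so the differential is unreliable, and dilute suspensions may fall below its useful range. In particular, even gentle isolation makes neutrophils release myeloperoxidase, so peroxidase-based analysers such as the ADVIA 120 count some as monocytes, sometimes without a flag. I would provisionally trust your flow percentages, though the totals could be wrong on either side.

The next suspects are cell loss and bead handling. Washes after staining or fixation can easily lose 20%, sometimes selectively, and beads added afterwards cannot correct for this. Timing also matters, because monocytes and neutrophils stick and clump while our aliquot waits. Use polypropylene, add 2 mM EDTA, and mix just before splitting and sampling.

To separate these, take three fresh suspensions at about 5 million cells per mL and arrange for us to run them immediately. At the same time, count CD45-positive cells in duplicate without washing or fixing, reverse pipetting well-mixed beads and collecting at least 1,000 bead events. Check that your threshold does not exclude the beads. Put another portion through your usual protocol, do a haemocytometer count in Türk's solution, and have us repeat our measurement after the usual delay. Include the donors' EDTA whole blood on both instruments, using lyse/no-wash staining.

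If whole blood agrees but fresh suspensions do not, the suspension is the problem for our analyser. If your unwashed count exceeds your usual one, processing is losing cells. A change between our two readings points to the delay, while disagreement on whole blood suggests gating, bead calculations or calibration.

Please also check that we are comparing the same populations. Our lymphocytes include B and NK cells, so compare them with your CD45-bright, low side scatter gate rather than CD3. Include CD14-dim, CD16-positive monocytes, and use all CD45-positive singlets as the denominator. Send us the ten paired results too, as a consistent bias suggests method and scatter suggests handling.

If our monocytes run high and neutrophils low, we will check whether your samples went through a peroxidase channel. A neutrophil cloud shifted left relative to whole blood, with an unchanged nuclear (baso) pattern, indicates degranulation. That would not explain the totals, so we would report only the baso channel count and leave subsets to you.

If disagreement persists, use no-wash flow for both counts and subsets.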